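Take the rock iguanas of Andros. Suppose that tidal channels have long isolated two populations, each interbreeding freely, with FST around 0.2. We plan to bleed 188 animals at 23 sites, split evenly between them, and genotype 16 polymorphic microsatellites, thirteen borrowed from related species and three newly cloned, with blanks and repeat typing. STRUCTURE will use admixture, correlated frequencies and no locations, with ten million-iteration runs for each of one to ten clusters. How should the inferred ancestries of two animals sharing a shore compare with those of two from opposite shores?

Let's draw two pools with 94 animals in each. STRUCTURE looks for groupings within which genotypes fit Hardy-Weinberg and linkage equilibrium, and our two freely interbreeding populations are just such groups. With FST around 0.2, each locus gives a useful hint about an animal's origin, and sixteen hints add up to strong evidence, even without locations.

We should ask whether those hints are independent, because linked markers could count the same evidence twice. Among sixteen loci, some will probably share a chromosome. But sharing a chromosome matters only if alleles remain associated within populations, and generations of random mating break those associations down unless loci are very close. Long isolation also means we have no recent mixing to create long ancestry blocks. Even if one pair were completely redundant, we would still have fifteen independent loci and only slight overconfidence. To invent a rival grouping, we would probably need a block of several tightly linked markers, which is unlikely in this panel.

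We might also worry about null alleles with the borrowed primers, since repeat typing would reproduce them. They can create false homozygotes and nudge individual estimates, but a few affected loci won't outweigh differentiation this strong across the rest.

So we expect the clearest solution at two clusters, matching the two shores. Two animals sharing a shore should have very similar ancestry estimates, each typically around 0.9 or more in the same cluster, even if caught at different sites. Two from opposite shores should be near mirror images, roughly 0.97 and 0.03 for one against 0.03 and 0.97 for the other. We would read those small minority fractions as estimation uncertainty, with no need to invoke migration. Cluster labels may swap between runs, and higher cluster numbers should add no stable geographic subdivision.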